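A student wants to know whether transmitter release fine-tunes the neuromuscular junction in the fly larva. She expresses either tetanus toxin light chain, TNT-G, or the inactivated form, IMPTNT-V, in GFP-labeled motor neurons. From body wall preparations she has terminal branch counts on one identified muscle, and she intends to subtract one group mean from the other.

Let R be the mean count with GFP alone. Active toxin shifts it by a, giving T = R + a. IMPTNT-V, which may keep some activity, shifts it by b, giving I = R + b. Her subtraction yields T − I = a − b, which approaches zero whenever the shifts are similar.

Separating them requires measuring R. She should raise matched reporter-only larvae alongside both lines, then estimate T − R (a), I − R (b) and T − I, each with a confidence interval. Evidence for a nonzero b is limited to another cell type, so she cannot borrow its value.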